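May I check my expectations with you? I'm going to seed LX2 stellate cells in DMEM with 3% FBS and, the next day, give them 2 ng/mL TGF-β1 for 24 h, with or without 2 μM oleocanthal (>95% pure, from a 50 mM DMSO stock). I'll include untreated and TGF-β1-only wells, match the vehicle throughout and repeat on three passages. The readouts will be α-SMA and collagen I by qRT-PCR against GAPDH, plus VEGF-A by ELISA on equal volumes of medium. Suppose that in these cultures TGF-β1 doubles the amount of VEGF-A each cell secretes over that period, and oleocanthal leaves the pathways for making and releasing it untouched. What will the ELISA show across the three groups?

An LX2 cell spends the treatment day releasing VEGF-A into the medium, so the ELISA reflects secretion per cell multiplied by cell number, plus anything already present. Oleocanthal could therefore lower the reading without touching secretion if it killed cells or slowed division. Erasing a doubling, however, would require about half as many cells averaged over the day. In 3% serum, growth over 24 hours is modest, and 2 μM is a low dose, with roughly 0.004% DMSO. Substantial cell loss is unlikely, and any growth effect of either treatment should shift the totals only slightly.

The cell also secretes overnight before treatment. If that medium stayed, its VEGF-A would add a shared background and compress the fold change. Giving the treatments in fresh medium, as is usual, removes this, and 3% bovine serum should contribute little to a human VEGF-A assay.

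The expected pattern is therefore about 1 : 2 : 2 for untreated, TGF-β1 alone and TGF-β1 plus oleocanthal. Equal volumes of medium give a fair comparison here, and any fall in α-SMA or collagen I transcripts with oleocanthal need not be accompanied by a fall in VEGF-A.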